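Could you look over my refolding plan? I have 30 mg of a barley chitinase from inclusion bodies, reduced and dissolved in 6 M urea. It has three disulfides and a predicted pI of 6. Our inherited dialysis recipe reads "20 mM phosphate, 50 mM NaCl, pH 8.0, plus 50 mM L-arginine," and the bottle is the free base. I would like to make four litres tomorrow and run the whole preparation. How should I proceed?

Most people would dissolve everything and adjust to pH 8.0, but that could remove the protection you need. Arginine free base lifts this buffer to about pH 10–10.5, and that alkalinity can help prevent aggregation.

1. Set the phosphate and salt to pH 8.0 first. Add 8.71 g/L arginine, record the pH cold, and leave it uncorrected.
2. Bring separate portions to pH 9 and 8 with HCl.
3. Stir a little protein on ice. Slowly double its volume three times, using buffer containing 2, 1 and 1 M fresh urea. Add half a volume of urea-free buffer containing 0.2 M arginine, finishing at or below 0.5 mg/mL protein.
4. Dialyse one bag per condition in separate cold baths for 16 hours, then in fresh buffer for 6–12 hours.
5. Compare turbidity, soluble protein and activity at one assay pH. Commit the remainder to whichever condition returns the most total activity.

The supporting evidence comes from one protein, so this pilot matters. Keep alkaline exposure brief, and try your storage buffer on an aliquot first.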